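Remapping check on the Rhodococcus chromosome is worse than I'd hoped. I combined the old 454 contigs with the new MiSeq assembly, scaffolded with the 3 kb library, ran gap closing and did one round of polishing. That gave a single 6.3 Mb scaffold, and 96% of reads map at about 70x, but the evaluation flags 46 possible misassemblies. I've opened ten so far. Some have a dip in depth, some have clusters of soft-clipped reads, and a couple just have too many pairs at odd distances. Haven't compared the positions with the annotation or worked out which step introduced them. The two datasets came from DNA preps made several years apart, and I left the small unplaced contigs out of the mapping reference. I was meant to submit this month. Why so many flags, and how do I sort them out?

My bet is a mix of mapping artefacts and bad joins at repeats. Reads from omitted contigs, possibly plasmids, get forced onto the chromosome, so remap with everything included first.

Then compare surviving flags with merge points, filled gaps, IS elements and rRNA operons. Clipping or depth dips at joins suggest real errors, especially without spanning 3 kb pairs. Odd distances alone may be library noise, unless consistently shifted. At clipped joins, realign the original contigs. Look for a duplicated overlap or a repeat contig's tip carrying another copy's flank. Trim the extra sequence, keep the local flank, and remap.

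Map the 454 and MiSeq data separately too. If each supports a different structure, the strain probably changed between preps, so follow the MiSeq version.

Keep joins that uniquely mapped pairs span, reopen bad fills as Ns, and break unsupported links. PCR any that matter. You can still submit this month in several scaffolds, or add Nanopore reads if closure is essential.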